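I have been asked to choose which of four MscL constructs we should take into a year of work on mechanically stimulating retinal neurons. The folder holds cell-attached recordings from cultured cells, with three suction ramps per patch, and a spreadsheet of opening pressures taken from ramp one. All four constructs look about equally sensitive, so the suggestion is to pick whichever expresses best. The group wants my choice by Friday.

I should rank these on full responses, which means recording about ten ramps per patch. Early suction often gives small, flickering partial responses with similar thresholds across variants, probably because the cytoskeleton resists stretch. Our spreadsheet could therefore be hiding the best construct. I will classify sweeps blind to construct and pressure, then compare per-cell thresholds for the large, quieter currents that close sharply on release, reporting partial responses separately. The evidence for this is thin, so I will check against excised patches. Friday's answer will have to be provisional.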